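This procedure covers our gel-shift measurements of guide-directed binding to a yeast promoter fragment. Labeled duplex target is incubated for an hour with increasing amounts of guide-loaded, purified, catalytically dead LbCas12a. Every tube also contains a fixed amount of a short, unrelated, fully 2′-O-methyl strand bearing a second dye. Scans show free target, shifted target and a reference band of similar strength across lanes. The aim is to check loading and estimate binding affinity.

1. Keep the existing reference, because this enzyme is catalytically dead. Trouble arises with cleavage-competent LbCas12a, which, once activated, cuts even fully 2′-O-methyl or phosphorothioate strands. Such experiments need locked nucleic acid (LNA) at all positions, since partial substitution only slows or directs cleavage. Experience differs among laboratories, so verify protection on a denaturing gel if you ever switch to active enzyme.
2. Measure unsaturated bands and subtract local background, so that intensities track amounts.
3. Compare the reference band between lanes. Nothing in this mixture is expected to cut it, so an unusually weak band can be read as poor loading.
4. Calculate the bound fraction as shifted/(shifted + free). Both bands come from one lane, so modest loading differences cancel.
5. Fit the bound fraction to Bmax × P/(Kd + P), where P is the concentration of guide-loaded protein and Bmax is the plateau. If the target concentration is not well below Kd, use the quadratic binding equation, because binding depletes free protein.
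6. Report an apparent Kd from independent titrations, since some protein may be unable to bind.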